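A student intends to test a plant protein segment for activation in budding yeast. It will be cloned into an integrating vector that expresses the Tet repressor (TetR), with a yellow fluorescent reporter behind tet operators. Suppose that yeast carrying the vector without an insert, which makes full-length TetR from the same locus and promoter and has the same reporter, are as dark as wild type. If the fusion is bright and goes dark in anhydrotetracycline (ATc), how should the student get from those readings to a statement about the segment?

Most people would subtract the ATc-treated reading from the untreated one and credit the difference to the segment. To see whether that is justified, write the untreated fusion's fluorescence as

F = B + R + D,

where B is cellular background plus any promoter leak, R is the signal due to TetR without a domain, and D is the change made by attaching the segment. ATc releases the whole fusion from the operators, leaving B. The drop therefore measures R + D, and it equals D only when R is zero.

In Plasmodium berghei blood stages, that condition fails. TetR alone can give about as much signal as a repressible fusion, so the drop there cannot be assigned to the domain.

Here the insert-free vector makes TetR in the same setting, so its reading is B + R. That reading equals wild-type background, which puts R at zero, whatever gives rise to it elsewhere. Hence

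D = F(untreated) − F(ATc).

The student should make the ordinary subtraction and report the repressible signal as activation by the plant segment.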